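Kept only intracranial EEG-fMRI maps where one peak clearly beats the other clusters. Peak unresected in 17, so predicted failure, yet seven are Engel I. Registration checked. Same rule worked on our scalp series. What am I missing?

My best bet is that the seven had a weaker cluster resected. Electrode dropout, reaching nearly 2 cm at 3 T, can fragment or demote the important activation, a problem scalp recordings lack. Split all 17, blind to outcome. Predict failure only where no significant cluster was removed, and call the rest indeterminate. This may not hold everywhere, so check that the split separates your outcomes, survives other thresholds and involves clusters near electrodes. Maps without usable signal in the spiking region are also indeterminate.

Next, you may be mapping discharges that matter less. Intracranial contacts pick up secondary and propagated populations, which can give a dominant peak in tissue that never needed removing. Have someone blind to outcome identify each patient's discharge type closest to seizure onset, but examine every confident map.

Third, a strict inside/outside rule misses peaks at the cavity edge or in disconnected tissue. Rescore with a fixed margin, say 10 mm, calling near misses indeterminate and counting disconnection as removal.

Also compare the seven with the other ten on whether the spiking contacts were in the onset zone, temporal signal-to-noise around those contacts, and peak-to-cavity distance. Unresected spiking contacts suggest the wrong discharge, while resected contacts in a signal void suggest dropout. Apply any revision to the whole cohort and label it exploratory.

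Bear in mind that 10 of 17 has a 95% interval of about 33 to 82%, so some of the gap may be chance. If nothing separates the groups, report that the scalp rule did not transfer.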